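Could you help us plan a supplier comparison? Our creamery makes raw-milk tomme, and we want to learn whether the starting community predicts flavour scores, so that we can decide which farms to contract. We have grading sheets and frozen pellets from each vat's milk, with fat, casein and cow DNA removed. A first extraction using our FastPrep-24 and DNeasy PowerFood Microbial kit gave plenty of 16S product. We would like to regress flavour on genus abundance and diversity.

Change the extraction before fitting anything, because it shapes your predictors. Without prior digestion, even forceful beating can understate Streptococcus, Staphylococcus and Shannon diversity while producing plenty of amplicon. The shift can be as big as the gap between two milks, enough to affect your choice of farms.

I suggest this order of work.

1. Weaken the walls. Suspend pellets in 450 µL Solution MBL with 100 U mutanolysin plus lysozyme, and hold for 30 minutes at 37 °C and 350 rpm. The lysozyme dose is open to interpretation, so document one choice, such as 25 µg/mL final, for all vats.
2. Digest the protein. Add 10 µL proteinase K at 12.5 mg/mL. Thirty minutes at 55 °C and 350 rpm is sufficient.
3. Heat for 10 minutes at 70 °C, then beat in PowerBead tubes.
4. Purify on the kit's columns. Let 35 µL PCR-grade water stand on the membrane for one minute at room temperature, then collect it with a one-minute spin at 13,000 × g.
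5. Amplify with the lowest first-stage cycle number that works dependably for your cleanest supplier's milk.

Two checks should precede the archived pellets. First, choose the beating intensity using a whole-cell mock community that includes Corynebacterium and Gram-negatives alongside staphylococci and streptococci. With digestion unchanged, try 4 m/s for 10 seconds and 6.5 m/s for six 30-second runs, icing for a minute after the third. Judge by closeness to the stated composition, since the harsher result may be further off.

Second, reports on enzymes are mixed, so extract spare milk in replicate with and without them. Compare genus percentages, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), where p is a taxon's fraction. Omit them only if the protocols differ no more than replicates do.

Then process every vat identically and fit your regression, allowing for repeated vats from each farm.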